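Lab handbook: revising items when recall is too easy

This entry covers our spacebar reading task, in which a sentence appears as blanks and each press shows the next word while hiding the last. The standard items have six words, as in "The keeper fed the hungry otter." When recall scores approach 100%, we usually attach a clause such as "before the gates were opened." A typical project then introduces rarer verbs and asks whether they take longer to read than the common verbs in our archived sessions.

Give every condition you compare the same total sentence length.

1. Extend both common-verb and rare-verb items, because extra material can make even preceding words roughly 25% quicker to read.
2. Collect both conditions afresh. Against the short archived items, that speedup could cancel the cost of a rare verb.
3. Do this even if recall drops, since a harder memory task does not guarantee slower reading.
4. If you need the size of the length effect, randomly assign short and extended versions with identical verbs. The figure above is only a preliminary guide.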